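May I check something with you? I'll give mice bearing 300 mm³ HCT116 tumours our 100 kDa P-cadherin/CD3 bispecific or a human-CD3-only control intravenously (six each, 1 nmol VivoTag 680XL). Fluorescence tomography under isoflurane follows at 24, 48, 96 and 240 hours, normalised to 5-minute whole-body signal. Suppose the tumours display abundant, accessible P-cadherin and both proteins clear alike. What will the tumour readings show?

I'd expect the bispecific to give a clearly higher and longer-lasting tumour signal. Both proteins will leak out of the tumour vessels, but the bispecific will bind the abundant P-cadherin and be retained. The control has nothing to bind, since ordinary xenograft hosts carry no human CD3.

What gives me pause is that tomography counts all the dye in the region, including antibody still in the blood, and proteins of this size can circulate for days, particularly if they have an Fc. Could that pass for selective uptake? Blood makes up only a few percent of a xenograft's volume, so a 300 mm³ tumour holds roughly 5 to 15 µL, out of about 1.5 to 2 mL in the mouse. That is around one percent or less of whatever is still circulating, whereas a well-targeted antibody can deposit a few percent of the whole injected dose in a tumour this size. More decisively, your two proteins clear alike and the tumours are the same size, so both groups get about the same blood contribution. To mimic targeting, the bispecific would have to stay in the blood much longer than the control, which you've excluded. Shared background will just shrink the ratio between groups somewhat, mostly at the first scan. Your 5-minute normalisation takes care of differences in injected fluorescence.

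At 24 hours, then, both groups should show tumour signal, with the bispecific probably already ahead. Its signal should be highest somewhere around 48 to 96 hours, as a rough estimate, while the control stays low and falls as it clears. By 240 hours the bispecific will probably have declined too, but should remain above a control that is approaching background. The exact ratio depends on affinity and internalisation, but the sustained gap will reflect real P-cadherin-dependent accumulation.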